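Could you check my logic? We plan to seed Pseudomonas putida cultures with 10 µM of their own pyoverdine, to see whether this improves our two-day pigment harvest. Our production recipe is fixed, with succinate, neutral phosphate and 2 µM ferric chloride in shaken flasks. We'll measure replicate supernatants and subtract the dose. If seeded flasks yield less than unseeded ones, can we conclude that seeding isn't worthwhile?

Most people would worry about counting the seed as product, but your subtraction prevents that.

You are also adding something that the controls provide for themselves, which can conceal what it does. An iron–sulfur protein can likewise seem not to need its cluster to pair up, probably because a stray metal already bridges the site. Your unseeded cells will probably make plenty of pyoverdine on ferric chloride, so a real inducer could look inhibitory. A study of induction would need the repressed baseline that fresh ferrous sulfate can give.

But that only misleads someone who treats the control as unstimulated. Your recipe is fixed, and whatever those cells make unaided is exactly the harvest that seeding must beat. Keep the ferric chloride and run the comparison as planned. If net yield falls, drop the seeding step.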